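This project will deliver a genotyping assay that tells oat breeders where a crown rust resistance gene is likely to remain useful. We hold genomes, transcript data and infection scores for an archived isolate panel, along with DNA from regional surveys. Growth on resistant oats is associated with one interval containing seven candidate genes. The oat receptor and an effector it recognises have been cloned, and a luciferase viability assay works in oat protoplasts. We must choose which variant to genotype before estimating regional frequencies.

**Rationale.** The forecast depends on identifying the right gene and its direction of effect. Association cannot detect a recognised effector that every isolate shares, and the interval may encode a suppressor of the response. Genotyping that effector would then predict protection where resistance fails. Screening only receptor and candidate pairs would miss the useful marker, so the initial screen will measure rescue as well as recognition.

**Preliminary checks.** We will locate the known effector and compare its presence, sequence and expression with infection scores. Intact expression in colonising isolates will favour suppression. Rescue tests will lose priority only if it lies within the interval and already explains the scores.

**Constructs.** Every candidate with any protein or expression difference will be cloned from blocked and colonising isolates, omitting signal peptides for intracellular recognition. We will verify killing by receptor plus effector in oat cells, reducing receptor DNA if it kills independently.

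**Treatments.** Every preparation will include receptor alone (B), receptor with effector (D), receptor with each allele, and receptor with effector and each allele (S). Effector dose will be constant, and a neutral construct will replace absent components. Parallel wells lacking receptor will measure toxicity and reporter effects.

**Decision rule.** We will calculate (S − D)/(B − D) and contrast alleles within preparations. A suppressor call requires reproducible rescue, which may be partial, by the colonising allele only, with neither allele altering baseline. A recognition call requires receptor-dependent death from the blocked allele only. Binding and phosphorylation will not qualify a gene.

**Marker and forecast.** Because overexpression is limited evidence, tested alleles must also predict the panel's phenotypes, including those of heterozygotes. We will then report regional frequencies of genotypes predicted to colonise, listing other variants as untested. Under suppression, the active allele will signal risk. Forecasts will cover this receptor and tested host backgrounds only, since another receptor might recognise the suppressor.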